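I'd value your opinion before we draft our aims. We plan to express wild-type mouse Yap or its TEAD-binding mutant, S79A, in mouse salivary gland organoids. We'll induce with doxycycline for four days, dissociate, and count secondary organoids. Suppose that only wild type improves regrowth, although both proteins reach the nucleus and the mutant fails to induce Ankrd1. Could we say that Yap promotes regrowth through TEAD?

Your argument depends on what the mutation spares, and you would have measured very little of that. Activities that share a structure often fail together, which makes the targeted one look indispensable. Enzymologists meet this pattern with phospholipase D1, where an alanine intended to remove a phosphorylation site reportedly wipes out baseline activity as well. Nobody knows why, but the missing response then says little about phosphorylation.

In your case, silent Ankrd1 would show that TEAD signalling is lost, while leaving other partners unexamined. You could end up assigning their effect on regrowth to TEAD. I can't say that this happens in salivary organoids. However, your mutant corresponds to human YAP S94A, which also weakens association with serum response factor. In basal-type mammary cells it abolishes IL6 induction and sphere formation, whereas TEAD depletion increases them.

For now, you could claim only that this region is needed. Build the aim around depleting all expressed Teads together, with vector and wild-type Yap in both control and knockdown organoids. Confirm that Cyr61 and Ankrd1 fall. If Yap's benefit over vector disappears in healthy cultures and returns with shRNA-resistant Tead, you can argue that regrowth requires TEAD.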